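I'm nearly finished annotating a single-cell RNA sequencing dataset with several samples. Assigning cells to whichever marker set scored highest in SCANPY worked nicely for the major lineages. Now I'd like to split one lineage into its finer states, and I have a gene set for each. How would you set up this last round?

Switch to Adjusted Neighborhood Scoring. SCANPY's binned controls misjudge abundant genes, adding a different offset to each set. Lineage differences outweigh those offsets, but finer differences may not.

Gather that lineage from every sample and sort its genes by mean log-normalized expression. Ignore markers among the 50 most abundant genes. For each set, form sliding windows of 100 genes from outside it, and match every marker to the window nearest in mean. In each cell, average the markers' differences from their windows' mean expression, and let the largest average determine the state.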